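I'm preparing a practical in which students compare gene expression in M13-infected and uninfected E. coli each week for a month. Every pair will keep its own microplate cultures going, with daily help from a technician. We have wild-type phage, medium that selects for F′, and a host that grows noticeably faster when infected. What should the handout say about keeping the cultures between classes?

Write it bearing in mind that the label "infected" will be copied from plate to plate more faithfully than the infection may be. When cells can live without an independently replicating element, occasional failures to pass it on can add up over weeks of division.

Your medium obliges cells to keep the plasmid encoding the receptor, but wild-type M13 has no marker to select. Under daily dilution alone, most cultures can stop yielding it in about three weeks, despite the early boost to growth. Falling copy number and phage-free daughters are the likely explanation. Students could then decide that cells stop responding to chronic infection, when there is no infection left.

A small daily dose of uninfected ancestral cells, about 1%, can keep M13 in the cultures. I would word the handout like this:

"For each transfer, use a fresh overnight culture of the uninfected ancestor, started from the freezer in the same medium. Match its density to your cultures, then dilute it 1:100. Add 2 µl to 196 µl of medium, followed by 2 µl of your previous culture. Treat your control in the same way.

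"Fast growth does not show that phage is present. Before each expression measurement, filter a sample of both cultures and spot 2 µl on a 0.7% agar overlay seeded with ancestor. A turbid zone shows that phage is being made, though not how many cells make it. If your infected culture gives no zone, test it for phage genes by PCR."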